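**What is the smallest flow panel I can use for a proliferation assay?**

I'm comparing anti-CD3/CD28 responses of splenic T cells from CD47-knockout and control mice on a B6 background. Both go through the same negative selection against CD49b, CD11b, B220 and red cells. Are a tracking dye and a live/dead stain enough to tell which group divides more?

You also need CD3, CD4, CD8 and NK1.1, on both groups, right after selection and again at readout. Your cocktail leaves behind young NK-lineage cells that don't express its targets. Knockouts have extra, and theirs proliferate more during stimulation, so dye loss alone can mislead you.

Check each isolate's CD3−CD4−CD8−NK1.1+ percentage, and divide the T-cell number you want by the CD3+ fraction when seeding. Afterward, analyze NK1.1-negative CD4+ and CD8+ events, as CD3 dims with activation. The error hasn't been pinned down, so compare those results against your all-live gate.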